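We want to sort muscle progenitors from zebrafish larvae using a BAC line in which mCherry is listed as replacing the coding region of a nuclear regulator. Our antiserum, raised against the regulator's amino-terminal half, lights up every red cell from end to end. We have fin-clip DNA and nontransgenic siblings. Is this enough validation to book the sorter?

Hold off, because a nuclear protein should not fill the cell. Your mCherry may carry a leftover piece of the regulator, which could make any red cell stain, progenitor or not.

Start with single confocal planes from transgenic fish and their siblings. Check whether cytoplasmic staining occurs only with mCherry, and raise the gain to find faint native nuclei. Next, amplify and sequence from the 5′ untranslated region into mCherry, and look for in-frame residues shared with the immunogen. If you find any, express that fusion in cultured cells and apply your antiserum, with plain mCherry as a control.

Should the fusion stain, your overlap cannot validate the line. Pair an independent progenitor marker with the antiserum in nontransgenic fish and with mCherry in transgenics of the same age. In each group, divide the double-positive count by all regulator-positive or red cells for composition, and by all marker-positive cells for coverage. Agreement in both, across a stage when native expression shifts, supports sorting this population, although it does not verify each cell.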